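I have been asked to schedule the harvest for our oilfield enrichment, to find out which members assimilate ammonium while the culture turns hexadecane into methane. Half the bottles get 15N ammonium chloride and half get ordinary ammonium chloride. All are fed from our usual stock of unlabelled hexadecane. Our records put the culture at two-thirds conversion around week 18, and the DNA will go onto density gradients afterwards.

Pushing the labelled harvest back by reflex would leave me comparing an older community with a younger control. The delay I am remembering concerns methanogenic cultures fed long-chain alkanes made almost wholly of 13C, which can be degraded weeks late. That would call for later, more widely spaced harvests. My label is in the ammonium, however, and both sets eat the very hexadecane our records describe. I will book both for week 18 and take the routine methane reading before extracting.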